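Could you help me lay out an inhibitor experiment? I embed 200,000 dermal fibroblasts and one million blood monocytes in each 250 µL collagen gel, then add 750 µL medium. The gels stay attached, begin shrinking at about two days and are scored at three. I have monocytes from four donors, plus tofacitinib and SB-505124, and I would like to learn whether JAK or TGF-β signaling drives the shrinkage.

Make addition time a variable, and above all include gels that see no drug for the first day. Tofacitinib can look inactive when present from the outset yet block most contraction when started a day later. SB-505124 tends to behave the opposite way, so any single schedule could hide one pathway.

1. Set drug-free gels for 1 h at 37°C, add medium and call this 0 h.
2. For each donor, prepare triplicates for vehicle, each drug at 0 h, and each drug at 24 h. Add fibroblast-only controls.
3. Use 1 µM tofacitinib or 5 µM SB-505124. Counting the gel, each well holds 1 mL, so tofacitinib takes 10 µL of 100 µM solution.
4. Dose without changing medium, giving all other wells vehicle. Verify that vehicle gels are still uncontracted at 24 h.
5. At 72 h, express area lost as a percentage of uncontracted area and compare with vehicle using paired donor means.

Judge JAK chiefly by the delayed arm, and check phospho-STAT3 suppression before believing a negative. Few schedules have been explored, so try neighboring times too.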